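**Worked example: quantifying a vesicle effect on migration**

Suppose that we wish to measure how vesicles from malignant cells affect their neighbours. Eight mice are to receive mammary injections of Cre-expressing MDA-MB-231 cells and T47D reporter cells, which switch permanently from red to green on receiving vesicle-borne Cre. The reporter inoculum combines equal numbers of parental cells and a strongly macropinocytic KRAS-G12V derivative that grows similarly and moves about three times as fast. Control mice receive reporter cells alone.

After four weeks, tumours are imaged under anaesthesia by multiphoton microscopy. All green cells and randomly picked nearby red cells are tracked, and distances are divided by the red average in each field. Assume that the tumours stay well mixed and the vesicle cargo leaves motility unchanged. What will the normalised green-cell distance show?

Cre leaves a donor in a vesicle, which may be cleared, recaptured by donors or engulfed by a reporter cell. Most engulfed cargo is degraded, and only a little reaches the nucleus. Good mixing equalises exposure, but the strongly macropinocytic KRAS cells take in more and should switch more often, unless their extra uptake is entirely offset by degradation. These cells are also already three times as fast.

Switching therefore sorts the population, moving fast cells preferentially into the green group and leaving slow ones behind. Similar growth keeps the overall mixture near half and half. If parental speed is 1 and switching is uncommon, the red average is about 2. An illustrative fivefold switching advantage makes five-sixths of green cells KRAS cells, with an average speed of about 2.7. Even a twofold advantage gives about 2.3.

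Dividing by the red average removes differences between fields but preserves this difference in composition. Reporter-only mice test spontaneous switching and cannot reveal it.

The normalised green distance should therefore exceed 1, at roughly 1.2 to 1.5, although the cargo does nothing to motility. Extensive switching could raise it further by depleting fast red cells. Testing the two reporter lines separately, or marking them and comparing within each genotype, should return a value near 1.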